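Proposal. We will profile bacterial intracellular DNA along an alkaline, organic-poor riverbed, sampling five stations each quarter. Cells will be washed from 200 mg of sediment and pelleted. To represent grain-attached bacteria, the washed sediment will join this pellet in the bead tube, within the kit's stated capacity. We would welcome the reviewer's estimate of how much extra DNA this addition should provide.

Review. The gain could be negative. The proposal treats two fractions as additive, although one brings a mass of particles into the lysis of the other. Such particles may trap freed DNA or shelter intact cells. The mechanism is unsettled, but the loss can outweigh the contribution even within a kit's capacity.

Here the grains could cost much of the DNA that the washed-off bacteria would have given, weakening every profile. Adding solids back can pay in soil, compost and sludge, yet bring sediment recovery under 1%. As findings differ among groups, the authors should measure it for their riverbed.

I recommend starting with cell-only lysis and a replicated pilot. Add distinguishable gram-positive and gram-negative cells, about 10^7 each, 15 minutes before washing. Keep buffers constant, and compare pellet, solids and their combination by digital PCR, alongside native profiles. If the combination gives less than the pellet, recover the attached community by extracting the grains in a separate tube.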